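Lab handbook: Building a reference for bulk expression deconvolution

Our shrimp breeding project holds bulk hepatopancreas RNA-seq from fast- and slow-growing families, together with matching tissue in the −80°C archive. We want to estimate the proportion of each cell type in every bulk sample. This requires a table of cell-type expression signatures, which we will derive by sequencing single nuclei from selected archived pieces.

Reliable signatures require intact nuclei.

1. Thaw archived tissue in cold salt-Tris buffer containing no detergent. Thawing itself releases the nuclei, and the Tween-20 in standard recipes can leave them too damaged to provide a reference.
2. Mince and pipette for about two minutes altogether, skipping lysis incubation, because little remains to be released.
3. Use a 40 µm strainer and then a 20 µm strainer, since debris blocks droplet channels.
4. Inspect a stained practice preparation for unbroken nuclear outlines before committing family samples, because this guidance rests on qualitative observations.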